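A knockout screen has a simple job: to identify the genes an organism needs. In malaria parasites, a gene that resists disruption is often declared essential. But the technique sometimes fails on dispensable genes too, and where these are the great majority, such failures can outnumber the real requirements.

Neuroscientists face similar bookkeeping when they photograph presynaptic sites in developing mouse brains on successive days. A site that has slid along its nerve fibre is entered as one eliminated and another formed, which exaggerates rewiring. Each method lets an unremarkable case become an event merely by failing to match expectations.

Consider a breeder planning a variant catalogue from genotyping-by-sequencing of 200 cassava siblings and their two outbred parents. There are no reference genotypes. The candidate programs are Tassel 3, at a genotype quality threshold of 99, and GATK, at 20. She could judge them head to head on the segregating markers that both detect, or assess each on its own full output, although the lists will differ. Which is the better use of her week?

The first option looks fairer, but it excludes the cases in which there is nothing to find. Those are so numerous that infrequent slips can fill a catalogue. Here they are positions identical throughout the family. Like a failed knockout or a wandering spot, one plant wrongly called heterozygous creates a finding, and the family appears richer in rare variants than it is.

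She should take the second option. Although the evidence is slim, Tassel 3 can generate around thirty times as many spurious variants as GATK at these thresholds, while looking just as good at shared markers.

For every site, she should calculate the share of heterozygous plants and the frequency of the rarer allele. A share below 20% indicates an invariant site, where any call carrying that allele counts as an error. Above 80%, the parents should be opposite homozygotes. In between, allele frequencies up to 0.37 indicate one heterozygous parent, and higher ones indicate two. She should count violations of inheritance separately in these four groups, repeat at several thresholds, and compare the programs where they deliver equal numbers of mappable calls.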